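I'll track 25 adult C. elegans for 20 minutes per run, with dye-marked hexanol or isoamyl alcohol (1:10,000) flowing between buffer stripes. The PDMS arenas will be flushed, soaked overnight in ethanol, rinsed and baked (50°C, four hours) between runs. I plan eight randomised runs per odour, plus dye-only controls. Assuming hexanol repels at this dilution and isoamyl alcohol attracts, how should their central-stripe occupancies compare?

Laminar flow keeps the odour in a well-defined stripe, so occupancy reflects what worms do at its edges. Animals leaving an attractant tend to reverse or turn back into it, whereas animals meeting a repellent tend to turn away. The dye-only runs give the neutral baseline, which should be near the stripe's share of the accessible area and will include any preference caused by the dye or geometry.

PDMS can absorb small alcohols, which raises the possibility of carryover between runs. However, these are brief exposures to dilute odours, an overnight ethanol soak extracts them, and baking drives off the solvent. Any trace left would be diluted by continuous flow, and randomisation keeps it from consistently favouring either odour. It should not affect the ranking.

With each run treated as one replicate, expect central-stripe occupancy to be highest with isoamyl alcohol, intermediate with dye alone and lowest with hexanol, as worms accumulate in the isoamyl alcohol stripe and leave the hexanol stripe for the flanking buffer.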